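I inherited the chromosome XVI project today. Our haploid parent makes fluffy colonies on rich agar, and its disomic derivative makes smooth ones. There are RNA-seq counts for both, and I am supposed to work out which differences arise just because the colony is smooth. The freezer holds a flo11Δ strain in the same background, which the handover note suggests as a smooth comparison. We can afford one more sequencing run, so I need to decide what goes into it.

A colony can lose its structure with hardly any change in expression. Removing FLO11, though, changes many genes and even lowers its own regulators, TEC1 and MGA1. If my disome represses FLO11, it could resemble the freezer strain for that reason, and I would mistakenly blame shape.

So I need smoothness with FLO11 still on. I will delete the cell wall gene CIS3 in the euploid parent, moving to other structural genes if the colonies stay fluffy. I will keep flo11Δ to show what Flo11 loss does. Each deletion needs two independent isolates.

All of these go into the run with the parent and disome, and I will compute log2 fold changes against the parent. Chromosome XVI stays out of normalization. In the disome, I will subtract one from that chromosome's values to allow for doubled dosage.

Before trusting cis3Δ, I must see that it retains most of the parent's FLO11 transcript. Anything caused by smoothness should turn up in every equally smooth mutant, so the quietest is my best estimate, though it may have its own side effects.

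Next I will plot each deletion against the disome and compare the sizes of the strongest responses. Overall correlations could look alike even if only one deletion matches those genes.

Changes of similar size in every smooth strain become my morphology candidates. Those shared with flo11Δ but missing from the quiet control are consistent with reduced Flo11, provided the disome represses FLO11, and some might help cause smoothness. Those unique to the disome suggest other effects of the chromosome.

Support for this comes from one background, grown four days on rich medium, so my own checks matter. I will inspect colony edges, which may stay irregular in the deletions, and remember that bulk RNA can conceal local responses. Flo11 signaling is only inferred. Restoring FLO11 expression in the disome would help test whether its repression drives the overlap.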